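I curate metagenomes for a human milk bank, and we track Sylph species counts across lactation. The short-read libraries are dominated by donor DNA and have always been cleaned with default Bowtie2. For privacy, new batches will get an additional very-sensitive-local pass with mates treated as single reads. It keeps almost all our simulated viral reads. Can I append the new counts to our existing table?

Appending them could create a false decline. Even on cleaned reads, that extra pass can remove around two-thirds of detected species, mostly rare ones. Viral simulations and abundance summaries can both miss it.

The figure comes from nasal material and may differ in milk, so process your actual libraries both ways against T2T-CHM13, requiring both mates to survive. With Sylph settings fixed, compute 1 − (new count / old count) for every library. Maintain a separate table for each filter, covering all batches, and check that lactation trends hold in both.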